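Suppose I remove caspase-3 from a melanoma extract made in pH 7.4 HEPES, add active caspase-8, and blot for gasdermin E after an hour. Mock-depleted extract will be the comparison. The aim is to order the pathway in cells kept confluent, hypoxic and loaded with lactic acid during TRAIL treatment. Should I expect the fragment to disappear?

You are letting one conventional setting decide between two routes. When candidates have different requirements, that can manufacture a winner. Simulations do it when a single charge adjustment serves for both magnesium and calcium: calcium's binding comes out too weak, probably because it really retains more charge, and magnesium gains a false advantage.

Your convention is pH 7.4, and direct cutting by caspase-8 is the disadvantaged route. The fragment will probably fade considerably, suggesting that caspase-8 must work through caspase-3, although your extract no longer has the cells' acidity.

No analogy could tell you the direction, but blots indicate that caspase-8's weak cleavage of gasdermin E improves markedly at pH 6.5. It cuts Asp270, just as caspase-3 does, and appears to bypass it in acidified cells. This is unexplained and not widely confirmed. Measure your treated cells' internal pH, and test the extracts at 7.4, 7.0 and 6.5. Before deciding on directness, repeat that series with purified proteins, using 2 µM substrate and 100 nM caspase-8. At pH 6.5, a caspase inhibitor and the D270A substrate should each abolish the fragment.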